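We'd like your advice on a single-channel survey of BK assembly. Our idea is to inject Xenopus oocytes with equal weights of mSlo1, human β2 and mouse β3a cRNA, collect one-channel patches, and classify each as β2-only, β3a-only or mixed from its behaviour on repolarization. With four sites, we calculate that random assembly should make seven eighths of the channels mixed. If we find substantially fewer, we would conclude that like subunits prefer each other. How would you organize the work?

Your seven eighths assumes that the subunits enter channels equally, and this pair doesn't. Mouse β3a can occupy nearly every site when it has no competitor, but in oocytes human β2 gets about six times as much representation per unit of cRNA. With equal injections, perfectly random assembly would leave around half the channels with only β2. You would see a preference where there was none.

I would calibrate composition with macroscopic patches alongside the survey.

First, make four mixes with β2:β3a at 1:4, 1:8, 1:12 and 1:24, leaving α and β2 at equal weights. Also inject α with each β separately. Draw everything from the same stocks, and use one oocyte batch for both kinds of recording.

Second, pull inside-out patches containing many channels and measure the time course over which trypsin abolishes inactivation. The separate β2 and β3a groups provide the digestion time constants. β2 takes roughly seven times longer.

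Third, convert doses into composition, which is essential even with surplus β3a. If Q2 and Q3 are the amounts of β2 and β3a injected, the effective β2 fraction is p = sQ2/(sQ2 + Q3). Fit the β2 advantage s as one parameter shared by all four mixes, doing so for both random mixing and segregation. Six is a reasonable starting guess, but use the fitted value. Keep the survey to these mixes, because a common factor isn't established beyond them.

Fourth, calculate the predictions at each ratio. Random assembly gives p^4 β2-only channels and (1 − p)^4 β3a-only channels, with the remainder mixed. Complete segregation gives p and 1 − p, with none mixed.

Finally, collect the single channels, recording enough sweeps from each to detect both β3a-type tails and β2-type silent recoveries. Judge whether like subunits associate by comparing your counts with these corrected predictions.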